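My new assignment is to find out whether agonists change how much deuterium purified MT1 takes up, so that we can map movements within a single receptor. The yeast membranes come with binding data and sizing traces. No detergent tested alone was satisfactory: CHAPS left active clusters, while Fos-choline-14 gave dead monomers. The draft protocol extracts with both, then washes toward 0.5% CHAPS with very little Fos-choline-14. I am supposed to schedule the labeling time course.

I must first keep Fos-choline-14 at least equal to CHAPS by weight, using 0.25% for extraction and 0.1% on both columns, with CHAPS at 0.1% throughout. The drafted wash would bring back oligomers, whose contacts I could mistake for protection within one receptor. CHAPS preserves binding far below its 0.5% critical micelle concentration because Fos-choline-14 supplies the micelles. Few mixtures have been tested, so I will verify size and binding before scheduling anything. Even then, perhaps only a tenth will be active, which could obscure agonist effects.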